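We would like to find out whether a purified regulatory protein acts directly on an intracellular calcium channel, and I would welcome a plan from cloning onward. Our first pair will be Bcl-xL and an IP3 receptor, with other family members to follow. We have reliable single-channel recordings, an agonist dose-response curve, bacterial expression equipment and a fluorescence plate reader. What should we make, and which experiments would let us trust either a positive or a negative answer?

Most people would begin by deleting the hydrophobic tail to simplify purification. That can remove the very activity you are seeking. Purified Bcl-2 inhibits IP3R1 without its anchor, yet Bcl-xL apparently cannot, so each relative must be judged separately.

1. Make human Bcl-xL residues 1–233 with an N-terminal His6 tag, which can stay on. Prepare the truncation only as a comparator.

2. Establish that the tail survived, using intact mass or isoelectric focusing. Soluble bacterial material can be clipped in a way that neither the tag nor routine SDS-PAGE reveals. If necessary, switch to inclusion bodies or cell-free synthesis with nanodisc insertion.

3. Demonstrate activity on membranes, since anchorless protein can be helical and more heat-stable while failing at useful doses. Add about 8–500 nM protein to dye-loaded liposomes with 100 nM Bax and 20 nM cBid or Bim. Normalize to wells lacking Bcl-xL. Expect complete protein to work at tens of nanomolar. A truncation may need 5–10 µM, so go that high before calling it inactive.

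4. Pick a submaximal agonist level from your curve, because strong activation can hide inhibition. For IP3R1, try 1 µM IP3 with 200 nM free Ca²⁺ and 5 mM ATP. Also look for sensitization near 100 nM IP3.

5. Record with 0.1, 0.3 and 1 µM full-length protein, alongside vehicle and the truncation. Use anchorless Bcl-2 as a positive control, but only as purified protein, since it is unreliable in cells.

6. Test specificity with full-length K87D Bcl-xL, which should leave opening near baseline. It is less stable and severalfold weaker against Bax, so verify that it still protects liposomes.

If full-length Bcl-xL and the Bcl-2 control inhibit while the truncation fails, the anchor is required under your conditions. Your own comparison matters because existing evidence is sparse and confined to IP3R1, and inhibition versus sensitization remains disputed. The result will not establish how the anchor works or whether cells require it.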